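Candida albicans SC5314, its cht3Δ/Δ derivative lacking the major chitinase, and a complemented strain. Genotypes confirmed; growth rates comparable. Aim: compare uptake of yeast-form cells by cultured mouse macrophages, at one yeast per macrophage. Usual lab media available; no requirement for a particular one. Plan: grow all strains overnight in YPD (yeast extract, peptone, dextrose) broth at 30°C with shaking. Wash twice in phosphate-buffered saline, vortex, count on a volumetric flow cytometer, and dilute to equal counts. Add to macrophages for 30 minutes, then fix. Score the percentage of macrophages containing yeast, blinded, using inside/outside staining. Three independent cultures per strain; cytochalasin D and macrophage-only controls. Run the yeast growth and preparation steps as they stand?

The comparison requires that macrophages meet equivalent numbers of comparable particles from each strain. Confirmed genotypes and similar growth rates make a gross fitness difference unlikely, and overnight YPD at 30°C should give yeast-form cells. Thirty minutes allows little germ tube growth, while inside/outside staining and cytochalasin D distinguish uptake from adhesion.

The deleted enzyme, however, has a job that bears on the preparation. Chitinase digests the septum joining mother and daughter, so cells lacking Cht3 can grow at a normal rate yet remain attached. I would expect chains or clusters in the mutant culture. Washing and vortexing are unlikely to break an intact chitin connection.

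That matters because the cytometer counts a cluster as one event. Equal event counts would deliver more mutant cells, in larger particles that settle faster and may be harder to engulf. Counting individual cells instead would deliver fewer particles, so fewer macrophages would encounter one. Either could shift the percentage containing yeast without any change in recognition. Complementation would not resolve this, since it should restore separation too. Antibody access within clusters might also be poorer, making external cells appear internal.

The remedy therefore has to produce comparable suspensions. Added chitinase could separate the cells, but would alter the wall being tested, and sonication strong enough to break septa risks damage. Growth conditions are a gentler option, because wall remodelling and the contribution of the remaining chitinases can vary with medium and pH. Nothing ties this experiment to YPD, although it remains to be seen whether another medium allows separation.

I would not run the preparation as it stands. First grow all three strains in YPD and a few alternatives, including defined yeast nitrogen base with glucose, and count cells per particle microscopically after the planned washes and vortexing. Then use, for every strain, one medium that gives similarly high proportions of single yeast cells. If none does, sort singlets identically from all three before dosing, and limit the conclusion to that fraction.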